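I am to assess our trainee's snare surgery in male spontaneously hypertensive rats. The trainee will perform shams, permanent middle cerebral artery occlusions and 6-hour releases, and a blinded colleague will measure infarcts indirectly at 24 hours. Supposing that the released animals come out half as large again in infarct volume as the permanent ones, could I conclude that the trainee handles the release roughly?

Biased scoring is the obvious worry, but the reader is blinded.

I would be treating damage beyond the unrelieved condition as proof of operator error. That works only if relief, properly delivered, is harmless. Where relief can injure a weakened system, flawless work can exceed the supposed maximum. Here I might fail a competent surgeon for what returning blood does.

Release at 6 hours in these rats can give about 1.5 times the permanent volume, even with indirect measurement, and even though earlier release at 2 to 4 hours gives no excess. Since laboratories get mixed results, I will have our experienced surgeon check the same comparison.

Before blaming technique, I will see whether the shams are undamaged and whether swelling increased, shown by a lower contralateral to ipsilateral hemisphere ratio. Clean shams and greater swelling would fit injury from reflow, and the large infarcts alone would be no reason to fail the trainee.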